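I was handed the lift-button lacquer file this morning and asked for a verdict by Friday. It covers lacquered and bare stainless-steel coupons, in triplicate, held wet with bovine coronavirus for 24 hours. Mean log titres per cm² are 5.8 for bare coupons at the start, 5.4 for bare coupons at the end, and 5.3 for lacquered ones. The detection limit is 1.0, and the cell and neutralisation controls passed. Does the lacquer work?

I would normally subtract coated from bare, which can hide an active coating when the metal itself removes several logs. That would call for plastic dishes incubated alongside, then a short drying test if the metal proved active.

But my bare coupons lost only 0.4 log all day. That covers natural decay and any steel effect together, and leaves over four logs of measuring range. Nothing is being masked, so I need no extra run. I will report 5.4 − 5.3 = 0.1 log with its replicate spread, showing no meaningful activity under these conditions.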